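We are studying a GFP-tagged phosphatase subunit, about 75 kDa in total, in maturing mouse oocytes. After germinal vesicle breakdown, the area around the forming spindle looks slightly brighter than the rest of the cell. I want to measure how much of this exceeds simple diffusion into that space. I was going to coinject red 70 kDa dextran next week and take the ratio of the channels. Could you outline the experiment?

First find a tracer that does not itself concentrate around the spindle, starting with nonreactive rhodamine-labeled polyethylene glycol (PEG). In C. elegans embryos, dextrans of different sizes accumulate there after envelope breakdown, while PEG does not. Dividing by an accumulating tracer could wipe out your slight signal. The evidence is limited and may not transfer to mouse, so test this adaptation in your oocytes.

Try 20–40 kDa PEG alone, since it is bulkier than protein of equal mass. It should stay outside the intact germinal vesicle, then reach a spindle-to-cytoplasm ratio near one. Compare that plateau with free GFP in other oocytes, and change the dye or polymer if it clearly exceeds one.

Next, image your protein with the accepted tracer and align on tracer entry. Subtract background, exclude bright poles, and calculate N = spindle mean/concurrent cytoplasmic mean for each channel. After the tracer plateaus, calculate E = N_protein/N_PEG. Report both N and E, revisiting the tracer if the correction is large. Values above one support enrichment without proving specific binding.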